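In adult rat CA1 slices, the customary ten minutes of 100 µM (RS)-DHPG induces submaximal long-term depression (LTD). Using it to measure maximal LTD underestimates capacity, and group comparisons confound capacity with drug sensitivity. In sagittal dorsal and horizontal ventral slices, expect roughly half the maximum, with EC50s near 120 µM dorsally and 70 µM ventrally. Transverse ventral slices already depress by about 70% at 100 µM, leaving less room for an increase.

The shortfall holds 40 minutes after treatment in sagittal dorsal and horizontal ventral slices from young adult males, with CA3 removed and GABA-A and NMDA receptors blocked. For other preparations or timings, first compare 100 µM with 1 mM in a few interleaved slices, and keep 100 µM if LTD is similar.

The customary concentration remains right for simply inducing LTD, showing that ventral LTD exceeds dorsal LTD, or leaving room to detect an enhancement.

The likely explanation for the shortfall is incomplete activation of group I metabotropic glutamate receptors, although off-target action, slow washout or injury could contribute to the extra depression at high concentrations. DHPG also lastingly reduces the maximal population spike, at 3 mM dorsally and already at 100 µM ventrally. To check for fibre damage and off-target action at high concentrations, confirm that fibre volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent LTD. If either control fails at 1 mM, step down to 300 µM and retest.

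Match dorsoventral origin and cutting method across treatment groups. One way to measure LTD is to plot field EPSP slope against fibre volley amplitude at one to ten times threshold, before and 40 minutes after DHPG. Then LTD (%) = 100 × (1 − gradient after / gradient before).

Twenty millilitres at 1 mM needs about 3.7 mg of DHPG. A 10 mM stock in water would dilute the saline by 10%, so dissolve the drug freshly in saline and check the pH.

A single concentration of 1 mM should approach the maximum, but cannot establish a plateau. To measure capacity, test no drug, 10, 30, 100, 300 and 1,000 µM in separate slices, adding 3 mM dorsally. This reveals roughly twice the customary LTD in sagittal dorsal and horizontal ventral slices. Confirm that the two highest concentrations agree, fit a variable-slope concentration–response curve, and compare maxima and EC50s separately.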